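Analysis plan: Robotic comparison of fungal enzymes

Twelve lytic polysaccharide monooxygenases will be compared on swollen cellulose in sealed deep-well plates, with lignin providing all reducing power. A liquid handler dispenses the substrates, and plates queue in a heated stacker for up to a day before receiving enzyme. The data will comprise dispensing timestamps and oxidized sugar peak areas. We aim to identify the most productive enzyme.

Only plates receiving freshly wetted lignin, cellulose and enzyme in a single pass will enter the ranking. We will therefore eliminate the queue and suspend dry lignin separately for each plate. Prolonged warming of the substrates can diminish product formation even in sealed wells, making late enzymes appear weak.

Because published experience is slight and inconsistent, one enzyme will also be run in replicate queued and immediate plates for equal reaction times. Queuing will be reinstated only if the blank-corrected signal ratio, queued over immediate, is approximately one or higher.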